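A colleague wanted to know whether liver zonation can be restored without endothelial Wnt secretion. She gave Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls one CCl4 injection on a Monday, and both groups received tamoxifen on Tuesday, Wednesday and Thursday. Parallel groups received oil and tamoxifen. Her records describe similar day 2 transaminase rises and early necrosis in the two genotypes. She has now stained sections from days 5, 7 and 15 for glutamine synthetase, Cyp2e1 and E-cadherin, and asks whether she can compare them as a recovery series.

Such a series arises when pericentral hepatocytes activate CCl4 through Cyp2e1 and die, and their replacements take on pericentral identity under local Wnt signals. Reading it as recovery requires that both genotypes were damaged to begin with.

That requirement can fail when endothelial Wls is deleted before the dose. Those mice may escape detectable injury while keeping some Cyp2e1 staining, which leaves them nothing to recover from.

Here, CCl4 went in on Monday and tamoxifen began on Tuesday. Both genotypes therefore met the chemical with normal zonation, and the matching enzyme rises and necrosis confirm a comparable starting injury. Her comparison is sound, and she should carry it out as planned.

She can measure the three marker domains at each time point and compare genotypes, using each genotype's oil group to account for what deletion does by itself. Controls should be close to normal by day 7. Perivenous E-cadherin on day 5 is part of ordinary healing, so she should count it as a defect only if it persists.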